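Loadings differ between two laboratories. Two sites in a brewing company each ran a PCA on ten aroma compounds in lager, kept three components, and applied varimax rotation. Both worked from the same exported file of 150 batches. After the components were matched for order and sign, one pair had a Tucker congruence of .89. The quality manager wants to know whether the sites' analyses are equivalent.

Treat the mismatch as real. A value of .89 can hide an exactly shared component when the PCAs come from different samples, each with its own noise, and that calls for a joint fit with loadings held equal. Here both sites analyzed one file, so equivalent procedures should agree to rounding error. Compare their scaling, transformations, excluded rows and handling of missing values, followed by the Kaiser normalization and convergence settings for varimax. Align whatever differs, rerun both analyses, and confirm that congruence is essentially 1.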